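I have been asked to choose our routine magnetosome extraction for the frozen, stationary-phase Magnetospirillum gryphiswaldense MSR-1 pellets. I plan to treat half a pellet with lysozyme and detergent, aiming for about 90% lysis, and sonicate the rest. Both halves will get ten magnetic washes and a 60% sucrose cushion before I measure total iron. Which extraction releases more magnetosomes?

My first instinct is to pick whichever gives more iron. But whole cells survive that cleanup after enzymatic lysis, and the product reads higher, possibly because they hold unreleased crystals and non-magnetite iron. I need to disperse both products, count cells by phase contrast with DNA staining, and verify my counting with a known addition of cells. Count times starting iron per cell estimates the most they could contribute. If that covers much of the gap, or clumps could hide cells, I'll re-extract mechanically. Otherwise I'll compare iron uncorrected. For routine work, I'll sonicate.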